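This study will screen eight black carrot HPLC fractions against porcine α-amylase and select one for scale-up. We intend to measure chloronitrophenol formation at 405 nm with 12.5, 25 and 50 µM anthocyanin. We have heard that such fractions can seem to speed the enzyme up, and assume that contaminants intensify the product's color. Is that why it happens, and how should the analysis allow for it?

Several HPLC-purified black carrot anthocyanins give blank-corrected rates at or above control across this range. At least one of them, like the whole extract, inhibits by calorimetry at 100 µM. An optical artifact is the leading interpretation, though attributing it to co-purified compounds is more speculative. The two methods also use different enzyme and inhibitor concentrations, which could account for the disagreement.

The main feruloylated anthocyanin does show inhibition optically once isolated, so selection by absorbance could favor it while discarding other real inhibitors. We will therefore proceed as follows.

1. We will verify each fraction's anthocyanin concentration, equilibrate it for an hour at assay pH, and screen with enzyme-free blanks. The 50 µM ceiling limits the pigment's own absorbance but does not prevent misleading rates.

2. Laboratories have not all seen the same behavior, so we will read 0–35 µM chloronitrophenol with and without each fraction, at its working concentrations and matched pH. If slopes differ, we will try dividing absorbance rates by the slope obtained in that fraction, treating the results as exploratory.

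3. Most importantly, every fraction with an unchanged or faster rate will undergo single-injection isothermal titration calorimetry, regardless of its standard curve. We will load about 1 mM substrate at 37 °C, with and without 100 µM anthocyanin, inject enzyme to about 5 nM, and record until power regains baseline. Inhibitors give less initial power and take longer to finish.

4. Optical hits will join these runs so that all candidates are compared by one method. Cyanidin-3-glucoside will be included at the same dose, with the same enzyme, substrate and pH. We will derive no inhibition constants and give no preference for acylation.

The fraction that inhibits most strongly by calorimetry at 100 µM will go forward to scale-up.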